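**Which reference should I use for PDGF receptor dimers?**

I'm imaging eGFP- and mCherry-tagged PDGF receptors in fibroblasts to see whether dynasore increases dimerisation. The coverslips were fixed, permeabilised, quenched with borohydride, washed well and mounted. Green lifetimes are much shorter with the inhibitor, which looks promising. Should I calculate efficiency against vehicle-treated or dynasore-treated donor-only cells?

Neither is safe yet. Dynasore itself shines in both channels and can survive everything you describe, leaving the mountant luminous. Apparent eGFP lifetime can sink from around 2 ns to 0.7 without any transfer. Matching treatments won't cancel that, as the contamination's weight varies with cell brightness.

The evidence is narrow, so test your preparation: process empty and untransfected coverslips with and without drug, and look for diffuse raw signal. Also measure red-channel anisotropy under polarised donor excitation. FRET lowers it, so an increase points to immobilised drug. If dynasore fails, use an inhibitor that passes these checks.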